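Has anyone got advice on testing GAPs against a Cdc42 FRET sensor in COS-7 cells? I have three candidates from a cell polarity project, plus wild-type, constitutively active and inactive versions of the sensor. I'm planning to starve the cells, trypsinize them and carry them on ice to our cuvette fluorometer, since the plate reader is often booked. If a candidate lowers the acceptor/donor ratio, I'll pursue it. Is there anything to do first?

First find out whether your signal has room to fall. In HEK293T cells, a wild-type TC10 sensor reads near maximum in fixed, attached monolayers but at baseline after starvation, trypsinization and chilling, which would conceal a GAP. It isn't established that Cdc42 in COS-7 behaves likewise, so put all three sensors through both preparations, starting 48 hours after transfection.

For one set, fix unstarved cells on poly-L-lysine-coated plates in 1.0% formaldehyde/PBS for 15 minutes, rinse twice in PBS and read immediately in place. For the other, starve for 6 hours in medium containing 2.0% bovine serum albumin, rinse in PBS, trypsinize briefly and hold unfixed in cold PBS on ice until reading. Within each set, the mutants mark your ceiling and floor.

You might wonder what makes TC10 drop. It is probably lost adhesion, although starvation is another possibility, and your choice rests on the wild-type reading either way. If that stays well above the floor in suspension, use your cuvettes. If it has room to fall only in attached cells, book the plate reader.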